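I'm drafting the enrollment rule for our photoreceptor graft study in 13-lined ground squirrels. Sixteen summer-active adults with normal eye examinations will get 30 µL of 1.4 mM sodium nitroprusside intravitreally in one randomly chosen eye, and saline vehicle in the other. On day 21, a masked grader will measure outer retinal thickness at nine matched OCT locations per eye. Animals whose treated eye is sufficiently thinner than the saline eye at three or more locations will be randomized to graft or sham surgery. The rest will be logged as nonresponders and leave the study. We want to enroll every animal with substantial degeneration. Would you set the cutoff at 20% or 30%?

A treated eye that is much thinner than its fellow at three locations would most plausibly have degenerated. Normal examinations and random choice of eye make a preexisting difference unlikely, matched locations account for regional anatomy, and masking limits grader bias. Swelling in the saline eye could exaggerate the difference, though transient injection effects should largely have settled by day 21.

An animal with little difference between eyes is harder to interpret. Both retinas might be intact, or both might have thinned. The saline eye receives 30 µL too, a substantial volume for a ground squirrel eye, with a risk of pressure injury or retinal detachment. Nitroprusside also releases diffusible products, and an effect on the fellow eye, while uncertain, is not excluded by anything in the design. Normal examinations beforehand cannot rule out either kind of later injury. Using summer-active animals removes hibernation-related retinal changes as a concern, but does not make the injected fellow eye a stable reference.

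The consequence can exceed the gap between the proposed cutoffs. If the treated eye loses 40% of its thickness and the saline eye loses 30%, the treated eye is only about 14% thinner. That animal has substantial degeneration, yet fails both rules. Even a 15% loss in the saline eye would make a 30% loss read as about 18%. Because such animals would leave the study labeled as nonresponders, the error could go unnoticed. Comparing eyes estimates the drug's additional local effect, whereas enrollment depends on how much retina the graft recipient eye has actually lost.

That loss can be measured directly by adding OCT at the same nine locations before injection, during the same anesthesia. A 20% decline should lie well beyond ordinary repeat-measurement error, and requiring three locations guards against an isolated segmentation mistake. A 30% requirement would discard moderate lesions, contrary to the stated aim.

Set the cutoff at 20% thinning from the treated eye's own preinjection baseline at three or more locations, regardless of the saline eye's thickness.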